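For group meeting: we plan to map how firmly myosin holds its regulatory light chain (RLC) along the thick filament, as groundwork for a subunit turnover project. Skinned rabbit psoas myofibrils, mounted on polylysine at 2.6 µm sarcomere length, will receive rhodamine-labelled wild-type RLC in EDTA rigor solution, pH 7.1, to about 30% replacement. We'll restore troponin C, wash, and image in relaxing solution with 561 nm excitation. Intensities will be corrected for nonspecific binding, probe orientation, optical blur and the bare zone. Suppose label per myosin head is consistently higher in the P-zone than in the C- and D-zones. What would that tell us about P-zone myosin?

We would be tempted to read extra label as a looser grip on RLC, but that requires heads in every zone to have met the exchange solution in the same state. The imaging is not our main worry, since orientation, blur, nonspecific binding and the bare zone are corrected. Troponin C loss is repaired before imaging, and although rhodamine-labelled RLC may bind differently from native protein, every zone receives the same reagent. MyBP-C might protect light chains in the C-zone, but that would not explain why the D-zone, which lacks it, is also low.

What about the sarcomere in which the exchange happens? At 2.6 µm, each Z-line is 1.3 µm from the M-line. Rabbit psoas thin filaments are about 1.1 µm long, so their tips stop roughly 0.2 µm short of the centre. The P-zone runs from the bare zone edge, around 0.08 µm, to about that same position. In rigor, then, most C- and D-zone heads will be bound to actin, while most P-zone heads will have none within reach. Our zone boundary is also an attachment boundary.

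That could easily matter. Rigor binding constrains the two heads and their neighbouring lever arms, where the RLCs sit, and could alter how quickly light chains leave or rebind. Reports are mixed on whether overlap actually reduces labelling in rigor. At 30% replacement we are far from saturation, so rate differences will show up as intensity differences. Relaxing the myofibrils afterwards cannot erase a pattern already laid down.

We would therefore conclude only that P-zone heads exchange more readily under these conditions, with no claim that their myosin is intrinsically different. We are confident about the geometry, and less certain how strongly attachment affects exchange. Before building the turnover project on this, we will repeat the labelling at about 2.2 and 3.0 µm. If the enrichment fades at full overlap and spreads into the C-zone on stretching, it reflects actin attachment. If it stays put, we have evidence for a property of the P-zone itself.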